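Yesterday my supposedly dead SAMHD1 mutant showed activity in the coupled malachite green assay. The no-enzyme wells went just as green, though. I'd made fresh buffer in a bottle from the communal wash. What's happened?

Your buffer has most likely picked up phosphate from detergent residue in that bottle. Malachite green detects low micromolar phosphate, so a trace is enough, and some detergents also produce color themselves. Since the no-enzyme wells went equally green, this run gives no evidence that your mutant is active.

You can find the source in about half an hour. Add the detection reagent to ultrapure water, the suspect buffer, buffer made in new plastic, and each remaining component at its assay concentration. These are the possibilities, likeliest first:

1. If only the suspect buffer turns green, the bottle is the culprit. Discard that batch and anything diluted in it, and remake it in disposable plastic.
2. If both buffers turn green, a stock solution or the water is contaminated. Test the ingredients individually and replace the positive one. The pH electrode can also carry over phosphate from calibration buffers, so check the pH on an aliquot that you then discard.
3. If the dNTP or GTP turns green, it has probably hydrolyzed, so use a fresh aliquot. Read at a fixed time too, because nucleotides slowly break down in the acidic reagent.
4. If the color depends on the coupling enzyme, assuming your blanks contained it, that stock may carry phosphate or an activity that attacks nucleotides. Desalt it if it is green alone, or try less enzyme or another lot if color appears only after incubation with substrate.

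If even water turns green, try another water source, a new plate and fresh detection reagent.

Once the blank is low, repeat with wild type, mutant and no-SAMHD1 wells, plus phosphate standards in the same buffer. I wouldn't rescue yesterday's numbers by subtraction, since a high background could hide residual activity. It is worth keeping dedicated plasticware for this assay and testing each new buffer before committing protein to it.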